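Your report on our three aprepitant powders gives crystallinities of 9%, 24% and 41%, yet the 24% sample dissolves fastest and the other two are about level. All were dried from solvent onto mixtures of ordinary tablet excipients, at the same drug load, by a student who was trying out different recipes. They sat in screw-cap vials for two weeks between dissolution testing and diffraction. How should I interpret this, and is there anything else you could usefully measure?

Most likely the excipients are controlling dissolution more than crystallinity is. Soluble fillers and disintegrants speed release, while gelling binders or hard granules slow it. Drying the drug with microcrystalline cellulose can do either, depending on the formulation. Amorphous aprepitant may also have crystallised during storage, so our figures may not describe what you dissolved. Overlapping lactose or cellulose signals can bias them too.

Send us the recipes, including the order of addition, and the excipients, and I would suggest:

- Repeating diffraction and dissolution on the same day, using matched sieve fractions. Changed results would suggest ageing.
- Scanning drug-free, identically processed blanks, spiked with crystalline aprepitant, to check the percentages.
- Using polarised microscopy and DSC to examine crystal size and cross-check crystallinity, since fine crystals can dissolve quickly.

Meanwhile, watch each powder wet in the medium. If the slow two clump or gel, change the recipe first. If either was dried with cellulose, compare it with a batch that has the cellulose blended in after drying.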